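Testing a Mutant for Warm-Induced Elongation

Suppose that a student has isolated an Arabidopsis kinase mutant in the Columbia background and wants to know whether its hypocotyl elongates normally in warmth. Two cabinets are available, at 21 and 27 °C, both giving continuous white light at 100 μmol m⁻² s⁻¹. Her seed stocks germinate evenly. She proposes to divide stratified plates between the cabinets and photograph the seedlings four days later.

Under this plan, wild type would lengthen by only about a fifth, leaving little response for a mutant to lose. The blue-light receptor CRY1, which inhibits the growth regulator PIF4, masks the warm response of young seedlings in bright light without long nights.

1. Choose intensity, schedule and day length together, since this decision matters most. In continuous light or long days, use about 10 μmol m⁻² s⁻¹ when warming from germination. Expect warm hypocotyls to be more than twice as long, whereas even an intensity of 40 can halve the percent increase. To stay at 100, grow all plates at 21 °C for four days, then move half to 27 °C for four more, which can more than triple length. In 8-hour days, seedlings can respond strongly from germination even at 150. Compare day lengths in your own cabinets.

2. If the question concerns phytochrome, avoid cryptochrome interference by using four days of continuous monochromatic red light at 10.

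3. Pilot wild type and *cry1* at several intensities. Without long nights, a weak wild-type response beside a strong *cry1* response calls for dimming or cool pre-growth. After either change, expect *cry1* to show the smaller percent response. This reversal is unexplained and does not prove that CRY1 promotes warm signaling.

4. Measure at least 30 seedlings per group in three biological replicates. From mean lengths, calculate 100 × (L27 − L21)/L21, then divide the mutant's increase by wild type's. Report millimeters too, because a tall baseline lowers the percentage.

5. Match controls to the regime. After white-light transfer, *pif4* barely responds and *phyB* keeps about a third of the wild-type response. In continuous red light, *phyB* barely responds and *pif4* keeps somewhat under half.

The evidence behind these settings is narrow, and 10 is not a proven optimum, so let the pilot decide.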